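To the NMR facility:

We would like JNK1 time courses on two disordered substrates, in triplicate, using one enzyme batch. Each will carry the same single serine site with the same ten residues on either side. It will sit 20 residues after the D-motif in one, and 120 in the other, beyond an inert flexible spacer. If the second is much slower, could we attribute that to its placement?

Reply:

Comparisons of near and far targets can mislead when the targets themselves differ, because intrinsic reactivity then passes for an effect of location. This can happen with JNK1. Between about 13 and 43 residues downstream, flanks and the preference for serine over threonine can dominate, with position mattering mostly through poor reaction upstream. Labs disagree on how widely that holds.

For sequence to masquerade as distance, however, there must be a sequence difference at the site, and you have none. Your longer spacing also lies well beyond that range, so slowing would contradict nothing.

Yes, you could attribute it to placement. Send both samples at equal concentration, and we will fit each to 1 − exp(−kt). Check the distance effect in your system by comparing those rates against the scatter of the triplicates, and report it for these two spacings.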